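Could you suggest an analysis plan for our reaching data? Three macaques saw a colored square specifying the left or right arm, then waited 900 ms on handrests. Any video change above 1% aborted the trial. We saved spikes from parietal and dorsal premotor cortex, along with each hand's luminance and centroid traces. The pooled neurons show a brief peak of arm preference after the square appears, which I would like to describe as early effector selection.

First find out whether the waiting hands already reveal the instruction. Twitches below 1% can differ between conditions, and their motor commands or sensory feedback could produce your peak.

1. Reference each hand's traces to values taken before the square appears, since a later reference can hide early twitches.
2. For each monkey separately, predict the instructed arm from accepted trials' motion with cross-validated linear discriminant analysis. Cover cue and delay, and compare accuracy with shuffled labels.
3. Plot each hand's traces beside that monkey's neural tuning and compare their timing. Pooling can conceal that one animal supplies the whole peak.
4. Most importantly, check whether the peak appears in monkeys whose motion is uninformative, and base your selection claim on them. Wherever motion predicts the arm, report the tuning as possibly movement-related.

Even if the peak occurs only in monkeys that twitch, that is a correlation across very few animals and does not prove the cause. Chance decoding also covers only what the camera measures, so excluding isometric contraction would take electromyography.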